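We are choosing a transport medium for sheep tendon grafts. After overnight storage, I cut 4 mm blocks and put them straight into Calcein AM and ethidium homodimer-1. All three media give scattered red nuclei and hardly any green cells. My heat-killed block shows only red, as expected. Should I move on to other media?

First stain freshly dissected tendon from every region you sample. In dense matrix, calcein can miss living cells while ethidium still labels dead ones, which your killed block cannot reveal. Healthy disc annulus can read a few percent instead of about 90%.

If fresh tendon reads below roughly 85%, try Collagenase P at 1 mg/mL for 1 hour at 37°C before staining. This recipe comes from bovine discs, so confirm that fresh tendon then reads high and killed tendon stays near zero without losing red nuclei. Then repeat your comparison, processing all blocks identically.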